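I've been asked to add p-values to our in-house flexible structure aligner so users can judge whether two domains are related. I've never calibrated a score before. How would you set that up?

I'd run the aligner on unrelated domains and fit an extreme value distribution to their scores, with parameters that depend on length. FATCAT uses a similar approach for flexible alignment and is a useful model.

- Choose and freeze the score and settings first. Include a penalty per hinge and a cap of about three to five. Even limited bending lowers the RMSD of unrelated pairs, so keep the matched residues but compute RMSD from one rigid fit of their original Cα coordinates, without outlier rejection. A simple score is m × aligned length − RMSD, with m tuned on labelled training pairs.
- Take SCOPe or CATH domains filtered to 40% identity and sample about 100,000 pairs from different folds, covering your users' size range. Exclude known cross-fold relatives, such as Rossmann-like folds and beta propellers. Reserve some folds for validation.
- Align these exactly as users would, including the hinge search, so chance matches get the same freedom.
- Bin pairs by geometric mean length, with at least a few thousand per bin, and fit each with scipy.stats.gumbel_r, or a normal if that fits better. Smooth location and scale against log length, using both lengths if unequal pairs fit poorly. The survival function gives your p-value.
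- Check that about 1% of held-out unrelated pairs fall below 0.01 and 0.1% below 0.001. Break this down by length, hinge count and structural class, since helical bundles and repeats often score too well.
- Measure how many remote pairs from the same superfamily pass your threshold, alongside TM-align as a rigid baseline. Compare your native score too, since the gain from rigid scoring may vary. Relatives with large hinge motions may need their parts scored separately.

If the fit misses the tail, fit a generalised Pareto distribution to the top few percent. If only one class misbehaves, calibrate it separately. Empirical p-values are simpler when modest significance is enough: use (k + 1)/(N + 1), where k of N length-matched decoys score at least as high.

For database searches, also report an E-value, the p-value times the number of targets. Flag values beyond your validated range as extrapolated, and recalibrate whenever scoring changes. Show coverage and hinge count beside each result, and tell users that a small p-value means unusual structural similarity, which convergence can also produce.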